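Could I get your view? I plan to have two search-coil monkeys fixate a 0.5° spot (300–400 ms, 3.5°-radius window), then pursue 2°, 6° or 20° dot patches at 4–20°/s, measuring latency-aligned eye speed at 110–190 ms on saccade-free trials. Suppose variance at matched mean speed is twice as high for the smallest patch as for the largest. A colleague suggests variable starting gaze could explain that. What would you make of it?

Let's draw the fixation window as a circle 7° across and put the 2° patch inside it. We can see your colleague's point: an acceptable starting gaze could miss that patch entirely, while the 20° patch would still cover the fovea. Since pursuit initiation depends on retinal position, gaze scatter could add variance selectively for the small patch.

But the window only tells us when a trial is aborted. A trained monkey looking at a 0.5° spot typically holds gaze within a few tenths of a degree, whatever the window allows. With only 300–400 ms of fixation we might get an occasional trial where the eye is still settling, but most should start close to the spot and well within the patch's 1° radius.

Now let's size the effect we would need. To double the variance, gaze must contribute as much as all the sources in the large-patch condition combined. Suppose, roughly, that large-patch speed varies by 20% of its mean and starting gaze has a standard deviation of 0.3°. We would need another independent 20% from position, which means a response changing by nearly 70% per degree. That is implausibly steep for a patch near the fovea. Even a generous 20% per degree gives us 6% scatter, adding only about 9% to the variance. We have also aligned on latency and matched mean speed, which removes much of any effect gaze has through timing or average response strength.

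So I would read the twofold difference as a real effect of patch size on pursuit precision, with starting gaze unlikely to contribute much. We can go ahead as planned and answer your colleague from the coil records, by plotting eye position at motion onset and recomputing the ratio for trials within about 0.5° of the spot. I would expect it to stay near two.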